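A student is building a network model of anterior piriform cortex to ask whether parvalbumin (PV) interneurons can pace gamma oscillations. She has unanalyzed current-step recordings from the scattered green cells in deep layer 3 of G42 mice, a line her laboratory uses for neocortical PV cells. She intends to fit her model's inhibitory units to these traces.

A quick fit would give the model's PV units slow, adapting behavior, so its verdict on gamma would concern the wrong neurons.

**1. Why would the units be wrong?**

G42 labels a subset of interneurons that changes with region. Its scarce piriform cells are not fast-spiking. Expect time constants near 20 ms and peak rates near 70 Hz, against roughly 5 ms and 200 Hz for local PV cells. Those differences directly affect the timing of simulated inhibition.

**2. How can she test her traces before fitting?**

She should obtain piriform PV-Cre recordings under matching conditions. For each cell, she extracts resistance, time constant, rheobase, half-width, peak rate, sag, last/first interspike interval ratio and interval variability. She converts each to z = (value − pooled mean)/SD and clusters by Ward's method. Normal fast spiking in neocortical G42 cells from her slices would argue against a recording artifact.

**3. What belongs in the model?**

If the groups separate, she should fit the PV-Cre data, with labeling verified by staining. Whether piriform G42 cells even express PV remains unsettled.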